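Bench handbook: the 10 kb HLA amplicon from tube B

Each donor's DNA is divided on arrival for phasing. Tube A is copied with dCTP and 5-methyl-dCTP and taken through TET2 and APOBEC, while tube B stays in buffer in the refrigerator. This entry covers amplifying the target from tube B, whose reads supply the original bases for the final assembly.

1. Confirm that the label says B. Long templates can need 5-methyl-dCTP in their PCR after TET2/APOBEC conversion, but this DNA was never converted, so routine conditions apply.
2. Combine it with long-range polymerase, buffer, primers for the native sequence, and 200 µM of each standard dNTP. Untreated DNA needs no methylated supplement.
3. Run the manufacturer's 10 kb program, keeping cycles low to limit chimeras.
4. Verify the band size before sequencing, because the reads must cover the whole target.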